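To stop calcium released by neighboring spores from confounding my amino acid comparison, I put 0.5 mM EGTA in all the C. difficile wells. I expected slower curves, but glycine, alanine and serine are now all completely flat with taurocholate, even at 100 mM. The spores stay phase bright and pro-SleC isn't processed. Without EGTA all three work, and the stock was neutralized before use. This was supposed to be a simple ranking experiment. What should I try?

Leave the EGTA out of the ranking experiment. It has most likely removed the trace calcium that germination appears to need, along with the calcium released by neighbors. This trace may act as a cofactor, far below the levels at which calcium is a co-germinant. Even a few micromolar EGTA can inhibit, so a lower dose or more amino acid is unlikely to help.

I would limit the cross-talk by dilution instead:

1. Wash one spore batch several times in water and use it throughout, in untreated 50 mM HEPES with 100 mM NaCl at pH 7.5 and 37 °C. Keep your usual taurocholate concentration.
2. Run each pH-matched amino acid from 0.1 to 100 mM, with taurocholate-only and no-germinant controls.
3. Use spores at an OD600 of about 0.01 to 0.02, and score at least 200 by phase contrast at 0, 10, 20, 40 and 60 minutes. This is too dilute for a useful OD curve.
4. Rank by the concentration giving half-maximal germination at a fixed early time, then repeat at a fivefold different density. If the order holds, released calcium is unlikely to be deciding it.

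If available, ∆dpaAB spores avoid the cross-talk because they lack calcium dipicolinate, though they need more glycine and lose less OD.

To confirm the cause, titrate EGTA from 0 to 50 µM in taurocholate plus glycine. At the lowest blocking dose, add equimolar CaCl2 or MgCl2. Include that calcium without EGTA, with and without glycine, since calcium is itself a co-germinant. Even partial rescue by calcium but not magnesium supports a trace requirement, provided that calcium dose does not itself stimulate. Check the pH of the finished mixtures, because even neutralized EGTA releases protons when it binds calcium. If calcium fails at the correct pH, try a fresh EGTA stock and consider depletion of another metal.

If dilute spores respond poorly, or you need the plate reader, give every well the same calcium background. Titrate from about 0.05 to 1 mM, choose a level that does little with taurocholate alone, and report the ranking at that concentration. Should the order still depend on density, image immobilized spores under flow, which carries released calcium away.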